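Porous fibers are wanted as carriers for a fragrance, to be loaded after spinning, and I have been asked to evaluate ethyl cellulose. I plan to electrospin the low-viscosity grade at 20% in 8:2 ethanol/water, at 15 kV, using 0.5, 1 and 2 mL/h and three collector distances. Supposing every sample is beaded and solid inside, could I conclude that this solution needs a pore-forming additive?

I would be blaming composition after sampling only one corner of the processing conditions. Structure depends on how a material solidifies as well as on what it contains, and closely spaced settings can agree simply because they belong to the same regime.

All my feeds are slow. Even a trial at 10 mL/h would only clog more and discourage me from going further. I could end up adding, and then having to wash out, an ingredient we never needed.

The unmodified solution gives porous, bead-free microfibers at 100–150 mL/h, past the unstable range, with the cone tucked inside the needle. They are more uniform than those at 1 mL/h and have roughly triple the surface area. Speed probably averts tip drying, and ethanol escaping in flight may precipitate the polymer while some solvent remains.

Solid fibers would therefore tell me only about slow spinning. I will extend the series through 10, 30, 60, 100 and 150 mL/h, downward across 20 cm in the hood, then cut the fibers frozen in liquid nitrogen and look for internal pores by electron microscopy.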